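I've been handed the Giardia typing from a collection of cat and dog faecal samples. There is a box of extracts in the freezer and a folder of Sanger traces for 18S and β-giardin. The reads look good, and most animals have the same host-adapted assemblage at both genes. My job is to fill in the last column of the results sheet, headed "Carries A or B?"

Before I type "no", would these assays have shown me B if it were there too? Quite possibly they wouldn't. Each PCR can favour one assemblage in a mixture, and both of these often miss B, leaving clean traces that agree. I'll mark those animals "undetermined" and run glutamate dehydrogenase on all the extracts, checking with known mixtures that my panel really exposes A and B. Reliable A or B anywhere earns a "yes". I'll enter "no" only where assays covering both have worked and found neither. If those reactions fail, "undetermined" stays.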